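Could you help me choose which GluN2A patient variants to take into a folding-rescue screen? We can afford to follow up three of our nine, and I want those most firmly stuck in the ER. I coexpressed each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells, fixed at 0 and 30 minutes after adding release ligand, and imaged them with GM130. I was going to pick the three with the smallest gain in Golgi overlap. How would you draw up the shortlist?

I would rank them by surface delivery, which needs a fresh transfection. Even healthy GluN1/GluN2A can show no gain in GM130 overlap while reaching the plasma membrane within an hour. Your ranking could therefore reflect noise and send you off to rescue normal receptors.

Transfect tagged GluN1-1a and untagged GluN2A at 1:2, including wild type. Next day, give 1 µM ligand for 60 minutes, leaving matched cells untreated. Fix, stain for mNeonGreen without detergent using a far-red secondary, and refix. For at least 50 cells per condition across independent transfections, divide background-subtracted far-red signal by native green signal and scale to released wild type.

Shortlist the lowest. A moderate defect costs about a third of the signal, while a severe one leaves around a tenth or less. Before calling it ER retention, compare steady-state surface expression and test antibody uptake if faster internalization is plausible.

Labs disagree about the Golgi behavior, so check yours alongside GluN1/GluN3A, which should accumulate there at 30 minutes. If it does, and your wild type stays flat but reaches the surface, use the surface ranking.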